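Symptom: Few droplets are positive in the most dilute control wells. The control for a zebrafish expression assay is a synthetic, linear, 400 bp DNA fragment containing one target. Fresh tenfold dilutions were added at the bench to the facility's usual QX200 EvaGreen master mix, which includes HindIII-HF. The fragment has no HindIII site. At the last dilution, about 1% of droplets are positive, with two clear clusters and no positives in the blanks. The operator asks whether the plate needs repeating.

Assessment: A small positive fraction is expected at the dilute end of a series. Counts can be falsely low when an enzyme in the mix is relied on to open supercoiled plasmids or separate tandem copies. HindIII-HF can leave such DNA largely uncut in this supermix at room temperature, so those templates call for a gel check and may need incubation at 37 °C before droplet generation.

This control is already short and linear, and each molecule carries one target. The enzyme has nothing to do, so its cutting efficiency cannot change the count. Neither a warm incubation nor a digestion gel would help.

Action: Keep the plate and analyze it normally. Confirm that each well has enough accepted droplets, and place the threshold between the clusters. Calculate mean copies per droplet as −ln(1 − p), where p is the positive fraction. Here that is about 0.01. Divide by droplet volume, correct for dilution, and report the concentration with its Poisson confidence interval, which will be proportionally wider for the most dilute wells.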